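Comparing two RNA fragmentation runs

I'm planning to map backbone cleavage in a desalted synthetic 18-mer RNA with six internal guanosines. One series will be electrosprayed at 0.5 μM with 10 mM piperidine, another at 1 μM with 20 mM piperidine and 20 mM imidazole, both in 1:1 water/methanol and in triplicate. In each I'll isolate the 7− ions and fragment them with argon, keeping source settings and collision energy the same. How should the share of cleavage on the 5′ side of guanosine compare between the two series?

I start with what actually reaches the collision cell. The additives and RNA concentration can change the charge distribution and signal strength, but I am selecting the same sequence at 7− in both series. The same collision settings then give it the same activation, and cleavage preferences depend mainly on that ion's charge, interactions and energy.

Could the ions remember their solutions through different folds or charge locations? That would require distinct populations that survive both desolvation and collisional heating. A short RNA in basic, half-methanol solution should be largely unfolded in either mixture, and protons and hydrogen bonds can rearrange before the backbone breaks. I expect little memory.

I also consider adducts, whose loss could consume some collision energy. Piperidine or imidazole would shift a 7− ion by roughly 10 to 12 m/z units, so ordinary isolation of the bare ion excludes them.

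I therefore expect the share of cleavage on the 5′ side of guanosine to be the same in both series, within replicate scatter. Any preference for those six sites should appear in both, even if the absolute precursor and fragment intensities differ.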